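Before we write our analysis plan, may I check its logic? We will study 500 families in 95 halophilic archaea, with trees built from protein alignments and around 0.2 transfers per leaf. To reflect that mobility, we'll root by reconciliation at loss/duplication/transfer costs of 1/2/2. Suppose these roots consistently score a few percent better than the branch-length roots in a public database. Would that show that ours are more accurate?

You would be judging a method by the very quantity that it minimises, so it cannot lose. You would also be discounting the most adaptable explanation in the model. That probably allows many wrong solutions to fit nicely, leaving the lowest score with little meaning, though nobody should treat this mechanism as established.

The discounted item in your plan is transfer. Although it seems sensible to charge less for a common event, root accuracy goes the other way, improving as the transfer cost rises to 5. Plentiful transfer also draws the winning roots toward the tips. A small advantage in score could thus persuade you to replace reasonable roots with worse ones.

Wherever you do root by reconciliation, set the costs to 1/2/5, which does better than the customary 1/2/3 and very probably better than your setting. For these families, however, even the tuned version is inferior to minimal ancestor deviation (MAD). Compute MAD roots for all 500, count transfers on those trees, and hand back to reconciliation only the families at or below roughly 0.05 per leaf. You can stretch that to 0.1 if a tree is nearly free of error. Expect MAD roots to cost a couple of percent more than the minimum, and don't discard them for it.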